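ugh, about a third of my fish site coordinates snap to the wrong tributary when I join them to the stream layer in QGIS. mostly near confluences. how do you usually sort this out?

Usually the nearest line just isn't the right one, because near a confluence ordinary GPS error can exceed the gap between channels. I'd match on stream name first, use distance second, and fix the leftovers by hand.

1. Look at ten bad sites over aerial imagery. If points sit on the right channel but the lines don't, get a better stream layer, such as NHDPlus HR in the US. If all points shift the same way, check the source datum. If they fall on a grid, the coordinates were rounded and you need the originals.

2. Reproject both layers to the same CRS in meters, such as your UTM zone, and keep the original coordinates.

3. Run "Join attributes by nearest" with maximum nearest neighbors set to 3 and a maximum distance of about 100 m. That gives you several candidate segments per site, with distances.

4. Keep the closest candidate whose name matches your field sheet, after standardizing case and abbreviations like Cr and Creek. For unnamed tributaries, compare recorded width with stream order or drainage area, which usually separates a small branch from the main stem.

5. Review anything with no name match, a distance over about 50 m, or two different streams within about 20 m of being equally close. Access notes and road crossings settle most of these. Flag any that stay ambiguous rather than guessing.

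6. Build the snapped points from the chosen rows by running "Create points layer from table" on the nearest_x and nearest_y fields. Running a general snap again would pull them back to the wrong stream.

If you only have a few dozen problem sites, or no stream names, it's quicker to drag copies onto the correct lines with segment snapping turned on and then rejoin.

Either way, save a table of site IDs and confirmed reach IDs, noting the stream layer version, and join on that from now on so you only do this once.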